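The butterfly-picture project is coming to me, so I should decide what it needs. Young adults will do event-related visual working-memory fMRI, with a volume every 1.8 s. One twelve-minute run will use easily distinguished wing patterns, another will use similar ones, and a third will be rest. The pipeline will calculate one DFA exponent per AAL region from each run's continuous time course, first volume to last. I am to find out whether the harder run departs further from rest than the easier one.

DFA measures how fluctuations grow across stretches of neighbouring samples, so the way a series is put together matters. In visual working-memory fMRI, joining short pieces locked to a trial phase generally lifts the exponent above that of the intact run. If rest is also segmented and shuffled, most of the task-rest gap goes. That would concern me if I had to gather easy and hard trials out of a mixed run.

Here each difficulty has a run of its own, and each run enters the calculation whole. Neighbouring points in my series will be neighbouring volumes in the scanner, and the responses will keep their actual timing. Whatever it is about joining that moves the exponent, it has no opportunity to act. The resting run is continuous too, so it is already the right baseline.

I will use the pipeline as it stands, with the same detrending and fitting scales for all three runs. Then I will subtract each person's resting exponent from their two task exponents and test whether the harder run's departure is larger.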